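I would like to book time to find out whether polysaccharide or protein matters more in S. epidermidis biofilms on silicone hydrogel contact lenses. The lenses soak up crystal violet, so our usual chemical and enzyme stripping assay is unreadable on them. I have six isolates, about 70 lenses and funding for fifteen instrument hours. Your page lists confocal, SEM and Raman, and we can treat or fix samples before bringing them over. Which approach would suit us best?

Confocal would suit you best. Keep your stripping approach and measure the remaining biofilm from z-stacks, which shows what holds it together. SEM dehydration collapses the matrix and distorts the lens, while Raman is slow, picks up the polymer and only reports composition.

For each isolate, use three independent cultures with three lenses each, making 54 and leaving about 16 for piloting and blanks. Assign one lens to dispersin B, one to proteinase K, and halve the third before growth for the two buffer controls. Start with 20 µg/ml dispersin B for 30 minutes at 30°C and your usual proteinase conditions. Removal by both means a mixed matrix.

Dispersin B specifically cleaves the polysaccharide PIA, whereas periodate can leave PIA-dependent biofilms intact and tilt your comparison towards protein. This varies between labs, so if you prefer periodate, first check it against dispersin B on your six isolates in plates.

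Rinse gently, fix in 4% formaldehyde for 30 minutes and bring the lenses in PBS. Stain with a nucleic acid dye such as SYTO 9 and image them wet in a glass-bottomed dish. A few radial cuts help them lie flat.

Book two hours first to check sterile and colonised lenses, since the material may take up fluorescent dyes too. Twelve more gives about ten minutes per specimen, enough for three quick stacks at preset positions, with an hour spare. Keep settings constant and compare biovolume with the matched buffer.

If background is too high, try another dye. Failing that, sonicate unfixed lenses and quantify the remaining cells by qPCR, using dispersin B because periodate can damage cells and DNA.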